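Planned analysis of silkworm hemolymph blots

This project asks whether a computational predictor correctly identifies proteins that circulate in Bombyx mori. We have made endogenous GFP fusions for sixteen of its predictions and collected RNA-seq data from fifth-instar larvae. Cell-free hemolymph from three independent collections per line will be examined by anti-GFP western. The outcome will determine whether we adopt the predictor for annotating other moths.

Benchmark. We will grade the predictor against the detection rate of proteins already known to circulate. Grading it against sixteen out of sixteen would blame it for every misfolded fusion, cleaved tag and obscured band. Such losses may reach half or more, although the evidence is slight and may not carry over to silkworms.

Reference lines. We will tag ten independently documented hemolymph proteins by the same strategy. They will be chosen before blotting to resemble the predictions in size, processing and abundance. Using only plentiful storage proteins would probably exaggerate sensitivity.

Blotting and scoring. Collection, loading and exposure will be the same throughout. Untagged larvae will define background, and a cytoplasmic GFP line will define leakage. A positive must show a band of the expected fusion mass across collections, above leakage and with no counterpart in untagged animals. All other outcomes will be entered as "not detected, inconclusive."

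Sensitivity. No reference line will be excluded for lacking a band. With k of n detected, sensitivity is s = k/n and the false-negative rate is 1 − s. We will give 95% Wilson limits for s as [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84). A wholly blank panel will halt interpretation until the assay is working.

Decision. A perfect predictor should deliver about 16 × s positives, or eight if s is 0.5. A result in that region will keep the predictor under consideration, though it will verify none of the missing proteins. A result far below it will suggest either prediction errors or more readily detected references.

Expression. We will not reject a prediction because its gene is strongly transcribed and its lane is empty. A Mann–Whitney test of transcript levels in detected versus undetected lines will check for an association, with limited power.

Follow-up. Priority proteins that remain unseen will be retested after enrichment from pooled hemolymph.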